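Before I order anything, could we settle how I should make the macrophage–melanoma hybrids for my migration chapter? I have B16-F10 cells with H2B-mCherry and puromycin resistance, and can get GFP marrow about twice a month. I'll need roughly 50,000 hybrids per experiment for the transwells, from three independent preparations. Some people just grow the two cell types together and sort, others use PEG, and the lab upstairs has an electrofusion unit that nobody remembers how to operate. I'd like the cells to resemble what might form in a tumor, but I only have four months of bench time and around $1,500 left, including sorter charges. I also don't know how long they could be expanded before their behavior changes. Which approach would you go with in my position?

I'd use spontaneous co-culture and sorting, followed by brief expansion. It is closest to what might happen in a tumor, and your markers suit it.

Differentiate marrow for six days in 25 ng/mL M-CSF, freezing the spare. Co-culture about 2 million macrophages with 500,000 B16 cells per 10 cm dish for three to four days with M-CSF, starting with six dishes. Assume under 1% hybrids. Sort live GFP/mCherry singlets through a 100 µm nozzle, and confirm green cytoplasm with red nuclei, since phagocytosis also gives double positives. Puromycin, at a dose that kills your macrophages, then removes those contaminants, though unfused B16 will survive.

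There is no established safe expansion window, because hybrids lose chromosomes as they divide. I'd assay within two to three weeks at matched passage, rechecking GFP and freezing early. Use a different mouse for each preparation, with unfused B16 sorted from the same dishes as your comparator.

Reserve about $800 for four sorts, depending on local rates, and make the first a pilot. If it cannot deliver 50,000 verified cells by week six, switch to 50% PEG 1500 for one minute followed by slow dilution, and describe those hybrids as induced. I'd skip electrofusion, which would cost you setup time without being more physiological.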